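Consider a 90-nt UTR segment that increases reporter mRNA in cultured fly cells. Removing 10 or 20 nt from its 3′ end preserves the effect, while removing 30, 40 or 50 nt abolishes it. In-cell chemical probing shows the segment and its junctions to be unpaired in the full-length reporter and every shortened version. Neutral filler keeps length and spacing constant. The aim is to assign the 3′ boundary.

Activity falls when a cut removes needed sequence or leaves something that obstructs it. Obstruction can occur when a partly trimmed structure mispairs with the core, which would call for cutting past that structure. Here every version is unpaired, so there is no such remnant, and spacing is unchanged.

The ordinary reading therefore follows. Calculate (construct − no element)/(full length − no element) and take the shortest reproducibly active version, which ends at 70. The boundary lies between positions 60 and 70, and finer cuts within that interval will locate it.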